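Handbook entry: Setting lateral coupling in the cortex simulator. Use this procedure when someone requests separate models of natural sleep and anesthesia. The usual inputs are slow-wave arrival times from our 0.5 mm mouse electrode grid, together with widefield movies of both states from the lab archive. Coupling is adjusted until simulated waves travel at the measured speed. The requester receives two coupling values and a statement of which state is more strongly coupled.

Coarse sampling makes intricate waves look flatter and faster, because differently directed arrival-time gradients partly cancel. Fitted coupling inherits that error.

1. Downsample each state's movies progressively to 0.5 mm, since one grid can bias states unequally.
2. Redetect arrival times T at every spacing and plot 1/|∇T|, to expose any reversal in speed ranking.
3. Do this even when electrode waves look planar, because averaging creates that appearance.
4. Rank coupling only if the speed order persists toward finer spacing. Otherwise report scale dependence, since the fit could mistake hidden complexity for stronger connections.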